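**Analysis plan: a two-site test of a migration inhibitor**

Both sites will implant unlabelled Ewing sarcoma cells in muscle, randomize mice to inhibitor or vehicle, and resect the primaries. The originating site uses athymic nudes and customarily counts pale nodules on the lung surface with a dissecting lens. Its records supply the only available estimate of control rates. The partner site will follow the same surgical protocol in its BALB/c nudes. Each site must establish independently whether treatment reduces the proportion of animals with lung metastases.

**Endpoint and rationale.** The primary outcome at both sites will be at least one lung metastasis on histology. Surface counts will be secondary. The proportion with visible nodules is the true incidence multiplied by the chance of seeing a lesion, which falls with lesion size. BALB/c nudes may have normal-looking lungs even when about half carry micrometastases. Borrowing the originating site's nodule rate, even with a discount and extra mice, could leave the partner comparing zero with zero.

**Run-in.** Support for this strain effect is limited, and laboratories do not all find it. Each site will check its own model in about ten untreated mice, resected at 0.8–1 cm³. A longer time to surgery will be taken as a warning of smaller metastases. Extended follow-up will not be presumed to produce visible nodules.

**Tissue assessment.** Every lung will be inspected, fixed and sectioned at even intervals, whatever its appearance. A blinded reader will record presence, number and size of foci separately on hematoxylin and eosin slides. Uncertain foci will be confirmed with a human tumor marker. Additional levels will be cut from negative blocks, and spacing will be tightened throughout if these reveal tumor.

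**Animal numbers.** Each site will use its histological control incidence a, target treated incidence b, and their mean m:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

This provides approximately 80% power at two-sided 5% significance. Working assumptions of 50% and 20% give 39 evaluable mice per arm. Numbers will be revised after the run-in and increased for expected losses.

**Reporting.** Each site will report the treatment difference in histological incidence with a 95% confidence interval. It will also report the fraction of histology-positive lungs that had visible nodules. Fewer visible nodules at one site will not, alone, be interpreted as less frequent metastasis.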